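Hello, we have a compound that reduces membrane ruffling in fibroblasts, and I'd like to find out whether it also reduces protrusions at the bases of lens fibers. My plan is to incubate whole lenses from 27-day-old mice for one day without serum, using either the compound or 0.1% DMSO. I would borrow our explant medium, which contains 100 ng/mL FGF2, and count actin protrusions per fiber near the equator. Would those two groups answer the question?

You could wrongly declare the compound inactive, because FGF2 itself suppresses protrusions and would leave little to reduce. Just 1 ng/mL suppresses them, including the normal ones, and 5–25 ng/mL goes further and packs the tips more tightly. Simply omitting it distorts the baseline too, since equatorial fibers then lose their hexagonal bases and grow extra protrusions.

Run four groups in M199 with 0.1% BSA: compound and vehicle with 1 ng/mL FGF2, and compound and vehicle without it. Keep DMSO at 0.1% throughout and the compound below its toxic concentration in each medium.

Stain all four with phalloidin alongside freshly fixed lenses. Count blind, separating fibers anchored at the fulcrum, which normally have smooth hexagonal bases, from newly detached fibers, where posterior lamellipodia begin. Compare each treated group with its own vehicle.

If counts fall only without FGF2, conclude that the compound reduces protrusions in unsupplemented culture. To test normal lamellipodia, look at your supplemented controls. If they retain them, make the comparison there. If they don't, try a lower FGF2 dose and repeat.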